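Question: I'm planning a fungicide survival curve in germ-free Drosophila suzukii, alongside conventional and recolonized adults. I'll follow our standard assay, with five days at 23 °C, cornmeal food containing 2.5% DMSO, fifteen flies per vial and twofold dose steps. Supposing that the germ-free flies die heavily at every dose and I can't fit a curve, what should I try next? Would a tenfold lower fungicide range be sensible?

Best answer: Look first at what would stay constant as you diluted. Your background mixture was chosen for animals with their microbes, and organisms deprived of their usual partners often fail under stresses that they otherwise bear.

Cultured intestinal lining offers an example. In static, oxygen-poor culture, an ordinary fasting level of bile can destroy the cell layer, yet leaves it intact when gut bacteria are present. That protection is unexplained.

Your equivalent of bile could be the DMSO. If so, weaker fungicide would leave the deaths in place, and you would overrate both its toxicity and the microbes' help against it. I can only suspect this for your species, but in ordinary laboratory Drosophila, 2.5% DMSO by itself can kill germ-free adults and spare conventional ones.

I would therefore change the solvent level now. Keeping it for comparability and adding a solvent-free vial could merely tell you why the run was wasted. Start at 0.25%, which is 250 µL of fully dissolved 400× stock per 100 mL of food, and move the conventional flies to that level too. Compare vehicle with solvent-free food over five days in each microbial condition, including the recolonized one. If the vehicle costs survival, go lower before adjusting the fungicide range.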